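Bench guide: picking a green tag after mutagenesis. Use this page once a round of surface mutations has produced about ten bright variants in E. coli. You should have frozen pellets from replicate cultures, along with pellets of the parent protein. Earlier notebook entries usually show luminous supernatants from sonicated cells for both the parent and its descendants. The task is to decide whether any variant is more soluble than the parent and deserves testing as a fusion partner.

1. Leave the sonicator off. It can drive bright but aggregated protein into the supernatant, hiding real differences between parent and variant.
2. Weigh pellets with identical growth and freezing histories, including mEGFP and empty vector, so that handling does not decide the ranking.
3. Suspend each gram in 4 mL of B-PER, and rock for 15 minutes at room temperature. Mild detergent opens cells with less disturbance to aggregates.
4. Keep some lysate, then spin above 20,000 × g for 10 minutes. Resuspend the pellet to the supernatant's volume in B-PER so that readings are comparable.
5. Score supernatant/(supernatant + pellet) using linear, blank-corrected fluorescence. The sum should match the saved lysate, and improvements must exceed replicate variation.
6. If mEGFP scores poorly, freeze-thaw everything, because unbroken cells mimic insolubility.
7. Lyse a few split cultures both ways, since this practice rests on experience that not every lab shares. Sonication-only extraction suggests aggregation, provided mEGFP extracts fully in both.
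8. Follow up with SDS-PAGE for dark protein and size exclusion for oligomers, which this score misses.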